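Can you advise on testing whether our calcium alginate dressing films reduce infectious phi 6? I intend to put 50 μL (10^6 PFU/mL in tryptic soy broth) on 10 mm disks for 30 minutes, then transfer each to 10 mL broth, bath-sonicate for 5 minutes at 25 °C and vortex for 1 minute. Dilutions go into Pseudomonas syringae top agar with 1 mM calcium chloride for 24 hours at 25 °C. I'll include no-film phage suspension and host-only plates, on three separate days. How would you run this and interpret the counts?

Phi 6 needs an intact lipid envelope to infect its host, and the plaque assay counts the infectious particles you recover. The film's effect is therefore measured against phage that has had the same handling without the film.

Could recovery itself damage the envelope? Five minutes in a bath at 25 °C and a minute of vortexing in protein-rich broth are fairly mild, so I would expect little loss. More importantly, putting your no-film suspension through the same steps makes any loss common to both arms, so it cancels from the ratio.

I would run it as planned. Hold 50 μL of control suspension for the same 30 minutes, add it to 10 mL broth, and sonicate and vortex it alongside the disks. Each sample starts with 5 × 10^4 PFU, giving at most about 5 × 10^3 PFU/mL after recovery. Plating 100 μL should give up to roughly 500 control plaques undiluted and 50 at 1:10, so plate both. Host-only plates should show unbroken lawns.

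Calculate log10(control titre/film titre) for each day and report the mean and spread of the three values. One log is a 90% reduction and two logs is 99%. With 100 μL plated undiluted, the detection limit is 100 PFU per disk, so you can measure up to about 2.7 logs, and should report plaque-free plates as below that limit. A consistent drop means that the film reduces recoverable infectious phi 6.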